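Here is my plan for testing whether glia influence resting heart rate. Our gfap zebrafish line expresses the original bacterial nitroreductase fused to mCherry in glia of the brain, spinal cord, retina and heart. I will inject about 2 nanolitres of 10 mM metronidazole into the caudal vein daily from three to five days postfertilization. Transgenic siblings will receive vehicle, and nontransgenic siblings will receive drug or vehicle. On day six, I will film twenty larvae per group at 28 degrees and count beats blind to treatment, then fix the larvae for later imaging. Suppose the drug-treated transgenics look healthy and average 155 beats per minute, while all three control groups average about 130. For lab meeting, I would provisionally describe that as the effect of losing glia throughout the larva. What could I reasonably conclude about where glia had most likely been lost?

Your controls make a good case that the faster rate needs both the drug and the transgene. Injection, metronidazole alone and the transgene alone all leave it near 130, while fixed temperature and blind counting remove two easy sources of error. Provided the spread among larvae is modest, something is happening in cells that express nitroreductase. Which of them received enough drug to die?

Two nanolitres of 10 mM solution contains 20 picomoles. Spread through a larva of a few hundred nanolitres, that gives roughly 50 to 100 micromolar. The original enzyme is inefficient with metronidazole and generally needs a bath of around 5 to 10 mM sustained for many hours. Your needle holds that familiar concentration, but the tissues would see about a hundredth of it. The drug also escapes readily into the water, so three daily injections are unlikely to accumulate. Although it can enter the nervous system, widespread killing in the brain, spinal cord and retina is improbable at that dose. Healthy-looking larvae fit this, though appearance is weak evidence.

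Exposure will not be even at first. Blood from the caudal vein returns to the heart before reaching the brain or eyes, so cardiac glia sit beside each bolus when it is least diluted. They are also well placed to influence heart rate. That makes them the likeliest casualties, although the exposure is brief and might injure them without killing them. Describing the result as global loss could thus turn a local cardiac effect into a claim about central glia that are still there.

At lab meeting, I would report a rise of about 19% that depends on drug and transgene, with glial loss most likely in the heart, if anywhere, and central glia probably largely spared. I am fairly confident that ablation was not global, and much less sure that cardiac cells died. Before naming a site, use your fixed larvae to count mCherry-positive cells in all four tissues against the vehicle-treated transgenics.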